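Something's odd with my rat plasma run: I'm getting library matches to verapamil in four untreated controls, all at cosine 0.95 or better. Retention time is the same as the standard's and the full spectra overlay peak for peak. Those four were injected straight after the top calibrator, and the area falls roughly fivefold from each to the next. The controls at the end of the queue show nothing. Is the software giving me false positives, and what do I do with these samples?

The software is right: that is verapamil, almost certainly carried over from your top calibrator. A fivefold drop with each injection and clean controls later in the queue is the classic washout pattern.

1. Flag those four results as carryover and reinject after a clean blank. Use fresh aliquots if possible, since a dirty needle can contaminate vials. If verapamil persists while blanks stay clean, re-extract from the original plasma.
2. Review anything else that followed a high calibrator, QC or dosed sample. Low concentrations there may be inflated, so repeat those too.
3. Inject the top calibrator followed by five or six blanks to measure the problem. The usual limit is 20% of the analyte response at the lower limit of quantification.
4. Lengthen and strengthen the needle wash, because verapamil is a sticky, lipophilic base. Equal parts water, acetonitrile, methanol and isopropanol with 0.1 to 0.5% formic acid is a good start.
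5. If that fails, run the gradient without an injection after a high standard. A peak points to the column, which needs a longer organic wash. No peak points to the autosampler, usually the needle seat or rotor seal.

Next time, put controls ahead of the high standards and leave enough blanks afterward to clear the signal. Lowering the top calibrator also helps if your samples never approach it.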